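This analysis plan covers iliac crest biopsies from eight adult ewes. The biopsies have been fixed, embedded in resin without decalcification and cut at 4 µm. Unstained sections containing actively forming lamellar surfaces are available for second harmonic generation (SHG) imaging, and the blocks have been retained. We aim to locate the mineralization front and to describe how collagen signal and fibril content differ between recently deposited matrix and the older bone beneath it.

A hasty analysis would label the brightest matrix as the most fibril-rich and draw the mineralization front at the SHG edge. That would reverse the ranking and push the front outward by roughly 8 µm. We expect deep osteoid to be brighter than mature bone despite its sparse fibrils, because its molecules appear already ordered and mineral may attenuate the bone signal.

1. We will capture both regions in one frame, exciting at 910 nm and detecting at 450–460 nm, with gain set on the osteoid to prevent saturation.

2. We will acquire backscattered electron images and calcium maps of that very section. This is essential, since even consecutive sections differ too much for so narrow a band.

3. We will register images on osteocyte lacunae. Outer edges are unsuitable because backscatter can miss osteoid. The bordering band with SHG but little or no mineral will provisionally count as deep osteoid.

4. We will rotate crossed polarizers to confirm birefringent bands continuous with the lamellae, excluding nonbirefringent superficial osteoid. Surfaces lacking a deep layer will be recorded as such.

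5. For neighboring regions of similar lamellar orientation, we will calculate (osteoid intensity − background)/(bone intensity − background). We expect values above one and will estimate their size across animals. The mineralization gradient, roughly 10 µm wide, will be delimited from the calcium profile and analyzed separately.

6. We will assess fibrils independently by transmission electron microscopy, expecting few in deep osteoid. If small-angle X-ray scattering is added, a missing 67 nm reflection will not be decisive, because mineral strengthens that reflection.

Evidence for the ordering is limited, and attenuation remains a hypothesis, which we will probe by decalcifying and reimaging a section. Our conclusions will apply only to thin, undecalcified lamellar bone.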